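Dear colleague,

A protein that barely leaves the membrane when a lipid is destroyed is easily declared independent of that lipid. Yet the anchor used to recruit the destroying enzyme can itself dislodge some of the protein, for unknown reasons, leaving less to release. Dead-enzyme controls carry the anchor too, so they reveal nothing.

Similarly, Chlamydia infection adds methyl marks to a cell's histones, and changing the medium to deliver a compound partly suppresses them. Solvent wells get the same change, so the infection looks weaker than it is. In both cases, the means of delivery acts unseen because every group receives it.

Now to your project.

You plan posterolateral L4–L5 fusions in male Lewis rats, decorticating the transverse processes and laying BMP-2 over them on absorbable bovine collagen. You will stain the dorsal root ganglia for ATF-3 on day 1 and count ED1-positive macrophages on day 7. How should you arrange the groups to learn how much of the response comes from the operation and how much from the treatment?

Your drug also needs a means of delivery, and whatever that does will merge into the background if every animal gets it. The collagen is your anchor, or your fresh medium. With only drug and buffer sponges, you would charge its macrophages to the operation and underestimate the whole implant.

A buffer-soaked sponge can draw macrophages into ganglia and nerves that it probably never touches. Raised ATF-3 will tempt you to blame nerve injury, but surgery alone can induce that marker just as strongly with fewer macrophages.

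So use three groups with identical exposure and decortication: surgery alone, sponge with buffer, and sponge with BMP-2. Take naive tissue as a baseline, and count ED1-positive cells per area in both ganglion and spinal nerve. Subtract baseline from surgery alone for the operation's effect, surgery alone from buffer sponge for the implant's, and buffer sponge from BMP-2 sponge for the drug's.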